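It is tempting to read a cell's faster weight gain on entering mitosis as faster biosynthesis. But the cell also swells, probably taking in ions that register as mass. Blocking the swelling, while checking that protein synthesis is unaffected, gives a better estimate.

Likewise, acid in a stool culture fed digested food seems to be the bacteria's work. Some arrives with the food, surviving dialysis for unknown reasons, and a water control misses it. In both cases a sum is mistaken for one of its terms.

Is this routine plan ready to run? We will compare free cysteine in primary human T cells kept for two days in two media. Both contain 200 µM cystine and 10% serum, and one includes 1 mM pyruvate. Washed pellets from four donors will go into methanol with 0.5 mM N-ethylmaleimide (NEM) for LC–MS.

Not until we know what else enters the reading, since an uncounted contributor inflates the target.

| Reading | Wanted | Also included |
|---|---|---|
| Mass gain | Biosynthesis | Probably ions |
| Final acid | Microbial product | Acid from food |
| Cys–NEM | Free cysteine | Pyruvate-bound cysteine |

In high-cystine cancer cells, NEM consumes free cysteine and pulls more out of its reversible pyruvate adduct, 2MTDC. If T cells carry much adduct, the media could falsely appear equivalent. A starting sample would correct the fermentation, but cannot correct a release that happens at every extraction.

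Even gentle NEM treatment reports free plus bound cysteine, so add a pilot:

- Extract matched pellets in plain 80% methanol.
- Measure 1DC and 3GC, cysteine's irreversible conjugates with triose phosphates, as relative surrogates formed in the living cell.
- Verify that they are detectable, that they rise across 50–800 µM cystine, and that triose phosphates match between media.
- Look for lower conjugates and higher 2MTDC despite undiminished Cys–NEM. If that pattern appears, compare the media by the conjugates.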